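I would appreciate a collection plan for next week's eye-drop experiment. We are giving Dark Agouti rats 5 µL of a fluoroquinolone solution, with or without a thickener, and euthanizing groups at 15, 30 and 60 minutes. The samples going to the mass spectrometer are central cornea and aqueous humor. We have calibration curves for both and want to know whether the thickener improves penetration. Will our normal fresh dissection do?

Yes, it will. Fresh dissection causes trouble when retina has to be peeled from pigmented RPE-choroid, where a melanin-binding drug can be so concentrated that a few adhering specks inflate the retinal value. Brief formalin fixation helps those layers separate. You are collecting central cornea and aqueous, neither of which must be peeled from a pigmented layer, and soaking the eye could wash drug out of the cornea.

Immediately after euthanasia, rinse the surface briefly with saline and blot it, so that leftover drop is not counted as absorbed drug. Do this identically in both groups, making sure the thicker formulation comes off. With the eye in place, withdraw about 10 µL of aqueous using a 30G syringe, keeping clear of the iris. Cut out the central cornea with clean instruments, blot it and weigh it. Freeze both samples at once.

Extract with internal standard and read against your matching curves. Compare the formulations across the three times, treating each rat as one replicate.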